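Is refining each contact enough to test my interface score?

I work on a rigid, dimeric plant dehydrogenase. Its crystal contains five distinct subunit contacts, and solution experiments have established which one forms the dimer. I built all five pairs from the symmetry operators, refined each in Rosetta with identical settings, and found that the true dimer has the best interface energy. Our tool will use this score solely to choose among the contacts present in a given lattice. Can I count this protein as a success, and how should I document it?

Best answer: Candidates like yours are produced by applying crystal symmetry and lattice translations to the deposited coordinates. That gives a short, complete list of touching pairs, each with a known geometry. No search has to discover them.

Things are different when someone compares a relaxed native with random-start docking decoys and claims that the score prefers it over every possible pose. The native is handed its funnel, whereas rivals must be hit by chance, so a faulty score can look sound. That claim needs competitors generated by replica exchange and then refined.

Your tool only chooses among lattice contacts, and all five began at their own observed coordinates. Each had the same advantage, so the ordinary comparison is right. Document it as follows.

1. List the contacts, including those with neighbouring unit cells, and merge symmetry-equivalent copies.
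2. Prepare every pair from the same monomer coordinates, treating cofactors and protonation consistently.
3. Run the same number of independent refinements on each, enough for its energy distribution to settle.
4. Calculate interface energy as the energy of the pair minus that of the separated subunits.
5. Measure each model's interface RMSD from its own starting contact. A model that has slid into another arrangement no longer represents that candidate.
6. Compare the medians and spreads. Count a success if the established dimer is clearly lower than the other four, and a tie if the difference is lost in the scatter.

Report that the score selected the biological interface from the five contacts in this crystal. You will need other proteins to learn how often it does so in general, but a global docking search would add nothing to this ranking. Any new poses it found would be ones your tool is never asked to consider.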